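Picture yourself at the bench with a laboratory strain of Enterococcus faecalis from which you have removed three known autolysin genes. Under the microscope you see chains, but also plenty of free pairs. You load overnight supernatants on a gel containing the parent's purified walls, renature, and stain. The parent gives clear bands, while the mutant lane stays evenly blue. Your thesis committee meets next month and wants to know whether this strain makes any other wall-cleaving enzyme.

A quick answer of "no" would confuse failure to clear a gel with failure to cut a wall. You see a band only when material is lost, and a tightly cross-linked mesh can probably take a few cuts and stay put.

So give the enzyme a mesh that falls apart sooner. In your own strain background, obtain the mutant lacking the class A penicillin-binding protein genes ponA, pbpF and pbpZ. Simply borrowing another strain may cost you sensitivity. Harvest at an OD600 of about 0.3, wash, and autoclave. Strip half with trichloroacetic acid and wash again. Why only half? Removing wall polymers helps some enzymes and silences others. Cast each half separately at about 0.2% weight/volume, alongside identically treated parental cells. Run supernatants and extracts, renature for 72 hours, and stain.

The evidence here is narrow, and cross-linking is the likely explanation rather than a proven one, so those parental gels matter. Pursue any new band by mass spectrometry, deletion and complementation. If everything stays blue, tell your committee that the question remains open.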